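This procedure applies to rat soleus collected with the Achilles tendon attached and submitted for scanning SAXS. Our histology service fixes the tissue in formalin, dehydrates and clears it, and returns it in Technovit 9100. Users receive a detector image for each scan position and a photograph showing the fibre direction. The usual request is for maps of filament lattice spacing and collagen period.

1. Pilot your section thickness alongside unprocessed tissue and a piece withdrawn before embedding. The guidance below has only limited bovine support, and these controls locate signal losses.
2. Divide native muscle peak positions by 0.7, giving about 0.25 and 0.43 nm⁻¹. This is essential because the (1,0) and (1,1) peaks survive at roughly 1.4 times native q. Look for them even though ethanol alone removes them.
3. Refine on summed equatorial sectors, then fit two Gaussians plus background per pixel. Keep bounds wide because the peaks broaden.
4. Require a position ratio near √3 and scattering perpendicular to the fibres, to guard against misassignment. Label d = 2π/q as affected by processing.
5. Before any collagen fit, inspect summed meridional profiles at q = 2πn/D, with D around 64–67 nm. Despite tendon's strength, embedding can remove every order, so missing peaks must never be scored as missing collagen.
6. If orders remain, fit the fifth and sixth, which avoids the third's overlap with muscle. Otherwise, request formalin-only tissue, which keeps a nearly native period.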